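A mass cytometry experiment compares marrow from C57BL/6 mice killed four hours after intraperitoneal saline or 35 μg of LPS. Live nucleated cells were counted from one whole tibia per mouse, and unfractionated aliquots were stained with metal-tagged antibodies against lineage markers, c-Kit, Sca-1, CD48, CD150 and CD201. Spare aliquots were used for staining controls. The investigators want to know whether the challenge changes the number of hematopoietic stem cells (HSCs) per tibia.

The instrument records the protein a cell carries at harvest, so a gated count depends on both cell number and marker expression.

Let N be the number of conventionally defined HSCs, and let p be the fraction positive for CD201. A gate requiring CD201 returns N × p, which gives:

Observed ratio = (N after LPS ÷ N after saline) × (p after LPS ÷ p after saline).

This equals the ratio of HSC numbers only if p holds steady. However, HSCs sharply reduce CD201 within four hours of LPS, while N changes little. If p halves, half the HSCs seem to vanish although all are present. Using CD201 in place of Sca-1, or as an extra purity marker, therefore creates false depletion with metal tags just as it does with fluorophores.

The solution is to estimate N and p separately:

1. Normalize the signals, remove calibration beads and select live single cells.
2. Using the same boundaries in both groups, select lineage-negative, then c-Kit⁺ Sca-1⁺, then CD48⁻ CD150⁺ cells.
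3. Calculate N as (HSC events ÷ live single-cell events) × live nucleated cells per tibia.
4. Set the CD201 threshold with a control lacking that antibody. Report p, CD201 intensity, N × p and N × (1 − p) as separate outcomes.
5. Compare the subsets. A shift from positive to negative with a steady total indicates a change of phenotype.
6. Overlay Sca-1 and c-Kit between groups. If they shift and N changes, recount without Sca-1 to look for progenitor contamination.

Evidence that N stays steady is limited to this strain, dose and early time. Pilot a time course for other conditions, where Sca-1 induction may inflate it. N describes a phenotype, and measuring functional HSCs requires transplantation.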